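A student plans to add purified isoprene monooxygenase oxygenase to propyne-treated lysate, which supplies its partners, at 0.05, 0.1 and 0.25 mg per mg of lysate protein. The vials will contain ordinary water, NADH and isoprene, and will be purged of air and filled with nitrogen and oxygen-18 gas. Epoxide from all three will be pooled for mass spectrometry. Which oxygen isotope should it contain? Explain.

Model answer: Atmospheric oxygen could dilute the label, but purging removes it. The design also sets rising amounts of one protein against a constant stock of its partners, which invites competition. Excess oxygenase probably ties up coupling protein, and the highest dose may yield little product. In a rate assay, that could be mistaken for inactive enzyme.

To mislead, though, the effect needs a conclusion that rests on how much product forms. This one rests on the product's composition. Every working complex takes the epoxide's oxygen from molecular oxygen, and a slow vial merely contributes less to the pool.

The student should proceed as planned and expect oxygen-18 epoxide, two mass units heavier than an unlabelled standard.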